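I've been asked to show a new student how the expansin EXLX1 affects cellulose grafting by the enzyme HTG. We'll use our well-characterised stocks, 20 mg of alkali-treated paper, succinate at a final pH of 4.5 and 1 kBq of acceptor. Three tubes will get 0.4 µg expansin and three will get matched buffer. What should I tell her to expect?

One helper, judged under one condition, makes me pause. Such comparisons can come out flat when the enzyme is so well suited that it has no use for assistance. That may be why EXLX1 barely affects HTG at its optimum of 5.5, and why an unfamiliar pair needs a pH series.

But that trap requires the assay to sit at the optimum. Ours is a full unit below, just where EXLX1 stimulates HTG most. I'll tell her to expect more incorporated label with expansin, without promising a particular fold increase. We'll run the six tubes as written, stop within the linear period and subtract the usual inactivated-enzyme blanks.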